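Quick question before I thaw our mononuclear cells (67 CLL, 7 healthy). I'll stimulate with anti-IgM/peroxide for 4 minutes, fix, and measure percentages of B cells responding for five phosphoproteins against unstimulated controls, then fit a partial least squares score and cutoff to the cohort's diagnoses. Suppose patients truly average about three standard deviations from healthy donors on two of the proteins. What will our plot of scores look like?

My first thought is that you're fitting the weights and cutoff on the same people you'll plot, with only seven healthy donors, so could the separation be chance? With 7 versus 67, and similar spreads, the standard error of each protein's group difference is roughly 0.4 standard deviations. Your two real differences are about seven times that. With only five proteins, there's also little room to assemble a convincing pattern from noise. The first component will load mainly on the two informative proteins, with small chance weights on the others. Overfitting could dominate with hundreds of readouts or weak effects, but here it should just make the exact cutoff uncertain and the apparent accuracy a little optimistic.

Combining those two proteins should put the group means roughly three to four standard deviations apart, nearer three if they're strongly correlated. So go ahead and thaw. You should see the seven healthy donors clustered at one end and the patients clearly shifted away, with perhaps a few near or across the cutoff, and that separation should largely hold in new samples.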